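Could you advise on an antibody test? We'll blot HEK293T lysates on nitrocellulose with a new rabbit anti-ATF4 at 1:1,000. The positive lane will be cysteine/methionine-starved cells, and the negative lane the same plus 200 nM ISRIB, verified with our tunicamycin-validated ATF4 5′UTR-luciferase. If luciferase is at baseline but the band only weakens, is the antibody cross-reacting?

Consider how you know that your negative is negative. You're relying on a stand-in tested in other circumstances, and stand-ins can lose track of their targets when the cell's state changes, because different things limit each.

Yours would declare the starved, treated lysate free of induced ATF4, so you could discard an antibody for detecting protein that's really there.

With this starvation, ISRIB can shut off reporter induction and still leave a good ATF4 antibody showing an intermediate band. The reporter's modest induction is probably one reason. Use tunicamycin with and without 200 nM ISRIB as your test pair, since that block is essentially complete. Run unstressed cells and your starved pair beside them, read luciferase at the same harvest, and probe a duplicate blot with an established antibody. Don't count the residual starvation band against the new one.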